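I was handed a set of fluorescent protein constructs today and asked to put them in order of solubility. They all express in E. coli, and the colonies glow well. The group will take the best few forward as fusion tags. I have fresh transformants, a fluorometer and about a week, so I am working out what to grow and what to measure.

The glow tells me little, since a folded, fluorescent protein can still aggregate. My main decision is how to open the cells. Sonication can shift aggregates into the supernatant, probably as fragments too small to pellet, and then everything would look soluble. I will use mild detergent alone.

I need replicate pellets with matching growth temperature, maturation time and freezing history, including mEGFP and empty vector. Each gets 4 mL of B-PER per gram and 15 minutes of gentle rocking at room temperature. After saving some whole lysate, I will spin for 10 minutes above 20,000 × g and resuspend the pellet in B-PER to the supernatant's volume.

My score is S/(S + P), where S and P are the blank-corrected supernatant and pellet fluorescence, read in the linear range. Their sum should roughly match the whole lysate. If mEGFP extracts poorly, I will freeze and thaw every sample to improve lysis.

This advice comes from bench experience, and not every lab sees the effect, so I will also sonicate halves of a few cultures to check.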